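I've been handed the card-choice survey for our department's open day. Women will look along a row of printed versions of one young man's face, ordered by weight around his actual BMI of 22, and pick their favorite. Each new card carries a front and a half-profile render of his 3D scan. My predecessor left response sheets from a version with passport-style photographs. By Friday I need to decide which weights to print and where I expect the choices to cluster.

I can't center the row on the old favorite, because the picture format has changed. Two-view 3D tends to push preferred weight up, far more than a different crowd would. I'll pencil in the old mean plus 1.4 BMI units, expect little slimming, and print fifteen levels from 18 to 26.

That figure rests on sparse slider evidence, so I should check it with cards. I'll print matching photographs too, give visitors both rows in random order, and average each person's scan choice minus her photograph choice.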